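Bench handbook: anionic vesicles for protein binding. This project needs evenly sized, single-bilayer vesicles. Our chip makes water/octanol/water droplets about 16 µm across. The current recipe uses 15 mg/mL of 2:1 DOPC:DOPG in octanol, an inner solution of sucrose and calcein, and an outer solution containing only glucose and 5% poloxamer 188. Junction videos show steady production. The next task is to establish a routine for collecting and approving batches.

Steady production does not guarantee survival. With glycerol absent, 5% poloxamer can rupture vesicles as octanol dewets. Other labs' outcomes span near-total loss to reliable success, and the cause of that spread is unknown.

1. Add a fluorescent membrane label and count dye-filled vesicles in a pilot batch. Brightfield shows vesicles poorly, and oil detaches after rupture too. If plenty survive oil-free, keep the recipe.
2. If you find few vesicles, free oil and a glowing background, try 0.1% w/v poloxamer (1 mg/mL) in 0.5 M glucose outside, and 0.02% in 0.5 M sucrose inside. This matters most, because later steps cannot rescue burst vesicles.
3. With that change, start at 25 mg/mL of 2:1 DOPG:DOPC. Charge and concentration both aid separation, which needs roughly 15 mg/mL at 67% DOPG but 35 mg/mL at 33%.
4. Set droplet diameter divided by channel height near 1.2, meaning a height of about 13 µm. Expect incomplete separation at 0.8 or below.
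5. Hold total flow divided by channel cross-section near 1 mm/s, since fast flow hinders dewetting. Widen the channel for more throughput.
6. Provide about 30 seconds of residence, or 30 mm of channel. Dewetting time, the distance for the whole stream to convert divided by mean speed, should be about 10 seconds or less.
7. If caps persist, increase lipid or charge before spinning at 2,000 × g for one minute. Spinning roughly doubles the size variation, and hard spins fragment vesicles.
8. If buffer with around 100 mM salt stalls separation, try a POPC mixture with about 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and centrifuge. Swapping all of it gives misshapen, unstable vesicles.
9. Confirm single bilayers by calcein release through α-hemolysin pores, using an untreated control to account for background leakage.

These thresholds come from one setup and few lipids, and 0.1% is not a proven optimum. Recheck dye retention after each adjustment.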